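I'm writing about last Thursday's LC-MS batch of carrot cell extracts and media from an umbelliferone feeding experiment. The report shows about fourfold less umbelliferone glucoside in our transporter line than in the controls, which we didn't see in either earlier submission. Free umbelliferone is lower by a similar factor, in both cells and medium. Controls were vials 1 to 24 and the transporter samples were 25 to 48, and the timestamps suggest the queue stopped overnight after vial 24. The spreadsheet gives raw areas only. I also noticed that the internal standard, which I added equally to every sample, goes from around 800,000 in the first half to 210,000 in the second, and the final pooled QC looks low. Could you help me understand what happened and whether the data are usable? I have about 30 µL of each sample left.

The fourfold difference is almost certainly an instrument artefact. Your internal standard fell 3.8-fold, matching both analytes, and the pooled QC fell too. Most likely the source lost sensitivity after the overnight stop, or the autosampler began injecting less. Because all the transporter samples ran afterwards, this looks like a genotype effect.

The data are probably usable provisionally, and I expect little difference after correction. Here is what I'd do:

- Divide each area by its internal standard area. If the QC ratios before and after the stop agree within about 15 to 20% for both compounds, the correction is working. Check the glucoside separately, as it may not track the standard, and confirm that weak peaks remain quantifiable.
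- Request reinjection of all 48 for publication, since genotype and run day are completely confounded. Once sensitivity is restored, run them in random order, with blanks, calibration standards and a pooled QC every eight injections.
- If instrument time is short, reinject six from each group, alternating them and covering both cells and medium.

Your 30 µL is enough for 2 to 5 µL injections from low-volume inserts. Keep it at −80 °C in the dark, then mix and spin before loading. If the original QC has run out, pool 3 µL from each sample, keeping cells and media separate.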